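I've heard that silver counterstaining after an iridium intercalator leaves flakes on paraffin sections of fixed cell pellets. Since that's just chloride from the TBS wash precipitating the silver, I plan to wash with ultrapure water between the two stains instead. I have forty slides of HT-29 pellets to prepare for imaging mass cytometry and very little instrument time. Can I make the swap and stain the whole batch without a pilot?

Don't commit forty slides to that swap. Iridium, TBS and then silver nitrate does give flakes containing both metals, but chloride is only one possible cause. Silver probably precipitates together with the intercalator, in which case water may not help.

Omitting silver avoids these flakes under either explanation and needs no flake pilot. For cell boundaries, scale each well-stained membrane and cytoplasmic channel so that its 0.5th to 99.5th percentile range runs from 0 to 1. Average them and pair the result with a nuclear channel.

If silver is essential, water washing is the first thing to try. Stain four adjacent sections with iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Inspect each for flakes, overlaying the metals in the double stains. Flakes with a single stain mean that the combination is not the whole problem.

Adopt water only if flakes form with TBS between the stains and disappear with water. If you can't spare time for those four sections, stain the batch without silver.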